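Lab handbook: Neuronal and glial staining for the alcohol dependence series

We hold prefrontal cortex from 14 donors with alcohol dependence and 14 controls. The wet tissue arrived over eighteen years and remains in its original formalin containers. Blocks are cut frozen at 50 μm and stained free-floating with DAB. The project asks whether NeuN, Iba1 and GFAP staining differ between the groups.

Eighteen years in formalin makes antibody choice decisive.

1. Use NeuN antibody Abcam ab104224 (mouse) at 1:5,000, because it can work after two decades. Rabbit ab177487 suits year-old tissue but can miss nearly every neuron from five years onward. Both are monoclonal, so clonality is no guide.
2. Stain your oldest and newest blocks first, because results vary between laboratories. If only the oldest is blank, change antibodies before concluding that neurons died.
3. Match groups on fixation years, because storage weakens NeuN, Iba1 and Nissl but may strengthen GFAP, imitating disease.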